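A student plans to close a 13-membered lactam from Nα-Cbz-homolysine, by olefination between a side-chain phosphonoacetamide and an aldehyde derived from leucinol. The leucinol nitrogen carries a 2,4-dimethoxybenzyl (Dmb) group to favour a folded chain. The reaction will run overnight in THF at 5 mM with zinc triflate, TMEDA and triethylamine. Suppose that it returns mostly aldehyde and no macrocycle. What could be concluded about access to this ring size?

Model answer. The group meant to control shape is also a close neighbour of the electrophile. Such a group can have opposing effects, making encounters between the ends more frequent while making bond formation harder. A failure may therefore reflect the substituent as much as the ring.

In this precursor, Dmb is on the nitrogen attached to the aldehyde's α-carbon. In the 12-membered lysine series, that arrangement can stop closure entirely, probably through steric hindrance, whereas Dmb on the ε-nitrogen gives high yields. The same obstruction is only a suspicion for homolysine, but it means that declaring the larger ring inaccessible would be premature.

The student should move Dmb to the side-chain nitrogen, the counterpart of lysine's ε-position. This requires reductive amination with 2,4-dimethoxybenzaldehyde and NaBH₃CN before phosphonoacetylation, followed by coupling to ordinary leucinol. That isomer, the original and a Dmb-free control should then be cyclized side by side on a small scale, with monomer identified by mass spectrometry. If crowding is responsible, the original should do worst, and the isomer with Dmb remote from the aldehyde should close more readily.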